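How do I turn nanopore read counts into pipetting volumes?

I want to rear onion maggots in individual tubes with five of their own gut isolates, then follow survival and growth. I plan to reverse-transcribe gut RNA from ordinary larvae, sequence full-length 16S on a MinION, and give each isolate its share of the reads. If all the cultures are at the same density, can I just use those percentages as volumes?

Your percentages would come from reverse-transcribed RNA, which matters whatever the sequencer. Onion maggots given strains in RNA-based proportions survive worse than those given no bacteria, while DNA-based proportions of the same strains support normal survival.

Run gut DNA on your MinION instead, rescale the five shares to total 100%, and use those as volumes. Labs get differing results when comparing DNA with RNA, so include tubes of germ-free larvae and larvae with their natural community. Keep the mixture if survival and weight match the natural group, and otherwise revise its ratios or strains.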